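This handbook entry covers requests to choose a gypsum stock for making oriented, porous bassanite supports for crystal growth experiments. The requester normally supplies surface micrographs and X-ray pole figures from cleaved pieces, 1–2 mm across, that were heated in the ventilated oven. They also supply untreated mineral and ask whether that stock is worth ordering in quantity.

1. Do not judge the stock from these pieces. Beneath aligned surface needles, their bulk becomes essentially random, probably because trapped water causes dissolution and reprecipitation despite ventilation.
2. Grind untreated gypsum below 35 µm before heating, so water can escape.
3. Heat it uncovered at 130 °C for one hour to form bassanite.
4. Record electron diffraction from several grains quickly, because the beam damages them.
5. Look for single-crystal spots from porous, originally single grains. These support inherited orientation, but qualify the stock only for supports that small.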